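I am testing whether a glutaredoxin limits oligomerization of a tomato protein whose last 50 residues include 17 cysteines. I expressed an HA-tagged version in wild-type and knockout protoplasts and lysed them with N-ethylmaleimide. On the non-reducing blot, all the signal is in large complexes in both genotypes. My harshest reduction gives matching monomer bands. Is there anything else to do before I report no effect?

Yes, compare them under partial reduction. Lightly and heavily crosslinked subunits both run as oligomers, so your unreduced lanes could conceal a difference. Try 0, 1, 4, 10 and 30% β-mercaptoethanol as an exploratory range, pairing genotypes with identical protein concentration, incubation and heating. Even 4%, usually considered complete, may be partial for that tail. Measure oligomer as a share of monomer, dimer and oligomer combined, then replicate independently where wild type shows a clear mixture. More surviving oligomer indicates greater resistance to reduction, indirectly suggesting more crosslinks.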